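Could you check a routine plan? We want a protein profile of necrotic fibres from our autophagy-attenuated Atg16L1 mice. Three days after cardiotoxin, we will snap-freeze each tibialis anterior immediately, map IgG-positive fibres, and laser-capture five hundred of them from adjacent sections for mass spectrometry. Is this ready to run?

Most people would ask about degradation after dissection, but immediate freezing covers that. My question is about letting one marker choose the sample in atypical tissue, where it may be much less exclusive. Surface proteins used to pick out committed cells in postnatal marrow, for example, are widespread on fetal liver stem and progenitor cells.

If IgG likewise reaches beyond your target, living fibres will dilute the sample, and their proteins will enter your necrosis signature.

The plan needs changing, because in your line fibres across most of the section can take up IgG, and even internalise dystrophin, while apparently surviving. Add H&E to your map, and capture as necrotic only positive fibres surrounded or invaded by infiltrate. Collect those with normal size and shape, peripheral nuclei and no infiltrate separately, as leaky. Keep some mice until day 6 to check whether that zone retains full-sized, peripherally nucleated fibres, as survival predicts.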